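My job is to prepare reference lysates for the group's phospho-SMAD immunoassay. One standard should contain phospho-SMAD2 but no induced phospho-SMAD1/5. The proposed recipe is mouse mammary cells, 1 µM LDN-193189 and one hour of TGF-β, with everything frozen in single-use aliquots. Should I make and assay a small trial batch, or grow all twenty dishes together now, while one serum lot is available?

This standard is declared negative because something in it has been inhibited. But turning an activity down seldom guarantees that it is gone, and a sensitive readout picks up the rest. I remember that some Wnt transgenes kill flies even with their activator withheld, probably because a little expression is enough.

My detector would be the immunoassay. With real phospho-SMAD1/5 in the negative standard, we would subtract too much from every sample, or blame the antibody for cross-reacting with phospho-SMAD2.

So the trial batch comes first, and the recipe needs changing. The dose that fully blocks BMP-induced SMAD1/5 phosphorylation only partly blocks the TGF-β-induced kind, possibly because inhibited ACVR1 still hands SMAD1/5 to TGFBR1. I'll keep 1 µM LDN-193189 and try it with 0.125 and 0.25 µM SB-431542, beside unstimulated and TGF-β-only dishes. I'll scale up the lowest dose that gives baseline phospho-SMAD1/5 with nearly full phospho-SMAD2.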